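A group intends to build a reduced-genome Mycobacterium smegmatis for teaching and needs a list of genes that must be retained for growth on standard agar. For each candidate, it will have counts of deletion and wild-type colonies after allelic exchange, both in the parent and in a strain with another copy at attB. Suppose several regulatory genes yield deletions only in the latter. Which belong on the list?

The list requires evidence that cells cannot grow without a gene. A deletion colony, however, requires both that the deletion be made and picked up, and that the cell grow. A zero count cannot say which requirement failed. Success with a second copy proves that the construct can replace the locus, but those cells still have the gene.

Listing every such regulator could therefore lock dispensable DNA into the design. Indeed, an M. smegmatis pdtaS deletion made this way remains viable after its second copy is removed.

It follows that the group should start from each confirmed deletion and try displacing the sole remaining copy with an empty attB vector bearing another marker. An equal amount of gene-carrying vector, transformed in parallel, measures how well displacement works. Select only the new marker, wait for slow colonies, screen for loss of the old marker, and verify nulls by PCR and Southern blot.

Compare verified swaps per microgram. Troubleshoot if both vectors fail, and sequence very rare nulls for suppressors. List genes for which only the gene-carrying vector swaps in, and leave off those giving similar yields.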